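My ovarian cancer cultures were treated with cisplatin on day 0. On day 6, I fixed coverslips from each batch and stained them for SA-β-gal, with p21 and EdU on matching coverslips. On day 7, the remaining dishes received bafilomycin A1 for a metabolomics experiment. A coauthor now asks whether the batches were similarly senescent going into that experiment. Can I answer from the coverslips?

Yes, you can score them as usual. Trouble arises when cells are stained after bafilomycin exposure, because the signal can stay suppressed for a week or more while other signs of senescence persist. Your coverslips were fixed the day before the drug was added, so it cannot have affected them.

Choose random fields, apply one threshold for blue staining throughout, and divide positive cells by total cells for each batch. Send your coauthor those fractions with their variation between replicates, together with the p21 and EdU results as evidence of arrest.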